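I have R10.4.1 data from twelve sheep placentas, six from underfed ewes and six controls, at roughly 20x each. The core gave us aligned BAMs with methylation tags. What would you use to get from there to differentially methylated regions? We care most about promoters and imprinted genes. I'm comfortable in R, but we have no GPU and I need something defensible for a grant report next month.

I'd use modkit to make per-CpG counts, then dmrseq in R to call regions. Neither needs a GPU, and dmrseq models variation between animals and gives region-level false discovery rates, which is easy to defend with six per group.

First run modkit summary on each BAM, and confirm that the core used the same basecalling and modification models throughout. Run modkit pileup with the alignment reference, restricting to CpGs and combining strands. Build a bsseq object from the 5mC rows, using column 12 for methylated counts and column 10 for coverage. Keep autosomal sites with at least five calls in at least four animals per group, and look at a PCA for outliers and batch effects.

By default, modkit discards the least confident 10% of calls. These can cluster at CpG island sites, possibly mostly unmethylated ones, so the surviving sites may overstate promoter methylation. Losses may differ with your model and combined strands, so count them in promoters, imprinted regions and elsewhere: find the fraction of sites that reach five calls only when failed calls (column 16) are added back. If it's substantial, check that your hits hold with a looser --filter-threshold, and also without sites where over 10% of calls failed.

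Run dmrseq with diet as the test covariate, adjusting for fetal sex, with a cutoff of 0.05 because nutritional effects tend to be small. Try one chromosome first to gauge time and memory. The ewe is your experimental unit, so twins aren't independent replicates. Check that tissue sampling was consistent too, since varying maternal tissue in placentomes can mimic a diet effect.

Test your priority regions separately, fixing the list before looking at results. Average methylation over each promoter, say 2 kb upstream to 500 bp downstream of the start site, and run limma on the logit-transformed values. Do the same for imprinted regions such as those at IGF2/H19, IGF2R, DLK1/MEG3 and PEG3, correcting within that small set for better power. Their control regions often lie outside promoters, so you may need to lift coordinates over from cattle or human. For the best hits, phasing with Clair3 and WhatsHap runs on a CPU and shows allele-specific methylation, though assigning parental origin needs parental genotypes.

If nothing survives correction, report ranked effect sizes with confidence intervals as exploratory. DSS with smoothing is a quicker alternative for generating candidates, but its regions don't carry a false discovery rate.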